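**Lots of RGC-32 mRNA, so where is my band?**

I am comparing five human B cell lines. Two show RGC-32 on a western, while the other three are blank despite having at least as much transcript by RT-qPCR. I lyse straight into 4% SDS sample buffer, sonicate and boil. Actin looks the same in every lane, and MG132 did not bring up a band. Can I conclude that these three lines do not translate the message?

**Best answer**

Not yet. Try adding 300 mM NaCl to your sample buffer. SDS alone can underreport RGC-32, so that a weak expresser looks negative, and salt can both uncover faint bands and strengthen existing ones. Matching actin only tells you that loading was comparable.

1. Make 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In a second 10 mL batch, swap 0.6 mL of water for 5 M NaCl. Do not use KCl, which precipitates SDS.
2. Harvest all five lines during exponential growth, wash twice in cold PBS, and divide each into two equal pellets.
3. Lyse one pellet in each buffer at about 50 µL per million cells, with the same sonication and heating.
4. Load equal cell equivalents on one gel. Since salt can distort lanes, measure whole bands at unsaturated exposures and normalize to actin.
5. Repeat with fresh cultures. If salt consistently helps, use it for every line and verify the band by knockdown. Titrate the salt and re-extract any insoluble material to look for remaining losses.

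The evidence is qualitative and covers only this protein, so I cannot promise a particular gain or say that 300 mM is optimal. If nothing changes, keep your buffer and write "undetectable under the conditions tested."

If a specific band appears, those cells do translate the message. Should it still be weak relative to the mRNA, redo MG132 with the improved buffer, because your first attempt could have missed a rise below the detection limit. Add a cycloheximide chase, follow MYC as a short-lived control, and finish before the cells start dying. A scarce, stable protein that does not build up with MG132 supports reduced translation, although you will not have measured synthesis directly.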